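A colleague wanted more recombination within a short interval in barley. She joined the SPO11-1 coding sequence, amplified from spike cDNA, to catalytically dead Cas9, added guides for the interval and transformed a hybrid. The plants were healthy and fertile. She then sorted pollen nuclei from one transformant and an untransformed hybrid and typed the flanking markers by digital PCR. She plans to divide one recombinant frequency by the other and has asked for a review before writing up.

That ratio could make a responsive interval look unresponsive. False recombinants pull it toward one, and the construct may be inactive. In rice, a ubiquitin-driven cDNA fusion fails to rescue sterile spo11-1 mutants, whereas the intron-containing version restores fertility. Barley needs its own test, and her fertile plants prove nothing because they have native SPO11-1.

1. She should build the genomic fusion and test both versions. This means transforming material from a spo11-1 heterozygote, identifying homozygous null regenerants and comparing seed set with dCas9-only controls. She should also check for intact fusion in anthers, since released SPO11-1 could produce rescue.

2. She should screen many hybrid events for full-length protein, each guide separately and target binding by ChIP-qPCR. Very few may pass, and binding alone does not show activity.

3. She should run test pollen, wild-type hybrid pollen and a mixture of both parents' pollen together. Every recombinant in the mixture is false, and such calls can be as common as real ones. Probes that separate alleles poorly must go. A starting load is 1,000–2,000 nuclei per 26,000-partition well, with about a fifth expected to be genotyped.

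4. With each rate expressed as recombinants per genotyped nucleus, she should calculate (test − background)/(control − background). She should report the raw ratio too and propagate uncertainty from all three counts, because the corrected denominator is small.

5. She should retest progeny that remain heterozygous across the interval, including siblings with the fusion but no guides, and verify the baseline in F2 plants, counting two meioses each.

Even in rice, evidence for stimulation is thin and laboratories disagree, so her conclusion should wait for these checks.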